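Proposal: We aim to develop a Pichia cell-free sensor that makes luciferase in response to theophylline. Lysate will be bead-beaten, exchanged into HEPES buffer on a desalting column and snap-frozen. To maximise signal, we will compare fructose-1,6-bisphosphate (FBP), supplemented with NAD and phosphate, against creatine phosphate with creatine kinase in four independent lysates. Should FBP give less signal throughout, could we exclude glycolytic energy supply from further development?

Review: Most readers will ask about batch variation, but testing both sources in four independent lysates answers that.

My concern is that dissimilar alternatives all pass through the same processing. A condition that is harmless to one can hold the other well below its capacity, so equal treatment need not be a fair test. Photocatalysts are sometimes compared in a DMSO-rich solvent for the sake of the poorly soluble ones, which penalises deazaflavin because it attacks that solvent and decays faster.

Your counterpart to the solvent is the column. Creatine phosphate and its kinase ask little of the lysate's metabolism, whereas FBP needs a whole pathway, whose small molecules are probably lost during buffer exchange. A consistent defeat would therefore apply only to desalted lysate, and excluding FBP might cost you the brighter sensor.

Make any rejection conditional on a test in lysate that has been neither gel-filtered nor dialysed. Hold back part of each batch before the column, and run both sources in both preparations at 20 mM with 35% lysate, including no-template controls. In crude Pichia lysate, FBP can overtake creatine phosphate by about twofold, although the evidence is sparse. Your supplements do not make this test redundant, since NAD and phosphate apparently fail to put FBP ahead after desalting. Nor should they be carried over automatically. Test 0.33 mM NAD and 20 mM phosphate by presence and absence, because NAD can lower the crude lysate's yield.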